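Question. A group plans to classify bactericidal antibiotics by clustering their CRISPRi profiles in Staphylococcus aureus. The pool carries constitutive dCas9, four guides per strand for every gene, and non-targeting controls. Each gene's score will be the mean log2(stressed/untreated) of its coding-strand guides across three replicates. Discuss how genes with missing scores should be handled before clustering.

Model answer. Scores count as missing here only because half the perturbations are assumed to carry no information. Yet a nominally inactive state often retains some activity, which a strong input or a sensitive response can make conspicuous. T7-family promoters, for instance, keep expressing under saturating repressor, and the leak grows as polymerase becomes more abundant.

In this screen, the residual activity is weak repression by template-strand guides, and the sensitive responders are chiefly ribosomal genes. These will also account for many gaps, since strong knockdown eliminates their cells before treatment. Mild knockdown instead lets cells persist and tends to protect them from killing. Filling the gaps with zeros, or deleting those rows, would falsely suggest that translation has no bearing on the drugs' effects.

The group should recover these genes by treating template-strand guides as partial loss-of-function alleles. Where an essential gene has fewer than two adequately counted coding-strand guides, its template-strand mean should be converted to a Z score against the non-targeting controls. These values should enter the clustering as separately labelled features, never averaged with strong guides, and flat values should be regarded as inconclusive.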